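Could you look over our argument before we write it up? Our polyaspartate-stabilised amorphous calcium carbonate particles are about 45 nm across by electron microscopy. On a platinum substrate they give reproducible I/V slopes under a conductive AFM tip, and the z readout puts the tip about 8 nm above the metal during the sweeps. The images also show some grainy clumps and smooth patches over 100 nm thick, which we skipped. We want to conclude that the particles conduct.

Your tip sits only 8 nm above the platinum, whatever the particles' diameter. That exceeds tunnelling range, but leakage can produce reproducible slopes at gaps up to around 20 nm. Not every lab sees this, and some find a much smaller limit, so test your own microscope.

Prepare vaterite and gold particles on the same platinum, spanning the heights of both your particles and your patches. Vacuum-dry them overnight with the sample, then measure dry with the same tip type and settings. Plot each near-zero-bias slope against h = z(tip in contact) − z(substrate). Your usable range begins where vaterite gives only noise and gold still gives a strong signal.

If 8 nm falls short, go back to the smooth patches, confirm from topography that they are continuous, and sweep there. Avoid the grainy clumps, since poor contacts between grains can suppress real conduction.

Current through patches in the usable range would support, without proving, conduction in individual particles. Describe the 8 nm signals as unresolved from tip–substrate leakage unless your references separate below that height.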